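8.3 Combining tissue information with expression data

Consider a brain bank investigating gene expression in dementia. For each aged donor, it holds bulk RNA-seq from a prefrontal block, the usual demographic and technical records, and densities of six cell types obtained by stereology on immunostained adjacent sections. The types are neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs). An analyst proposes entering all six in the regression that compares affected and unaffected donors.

A hurried analysis might delete the OPC column on the grounds that OPC estimates are unreliable, and would thereby discard a real measurement. That reputation belongs to scores computed from bulk cortical RNA with BRETIGEA's markers. Its OPC genes have pairwise correlations of only about 0.1, and random subsets give conflicting answers. With such scores, one checks marker agreement and resampling stability, and usually keeps the other five types.

Here the cells were counted under a microscope. Disagreement among a list of transcripts has no bearing on those counts, and the analyst's proposal is sound. Regress each gene's normalized log expression on diagnosis, batch, RNA integrity, age, sex and the six densities in a single model. Densities are not constrained to total one, so no reference type has to be removed.

Ordinary care still applies. Confirm that the sections cover the same cortical layers as the sequenced tissue, inspect collinearity, and correct for multiple testing. The diagnosis term then estimates the expression difference between donors with similar measured cell densities.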